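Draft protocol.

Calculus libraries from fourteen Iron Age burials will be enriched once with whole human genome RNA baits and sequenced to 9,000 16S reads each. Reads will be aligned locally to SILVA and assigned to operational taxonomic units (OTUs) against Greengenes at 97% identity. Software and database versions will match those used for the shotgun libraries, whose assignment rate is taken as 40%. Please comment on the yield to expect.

Comments.

Database updates often spoil comparisons of this kind, but your matched versions rule that out.

The draft does, however, carry an efficiency across a change in the laboratory work. An identical analysis gives the same efficiency only if its input behaves the same way, and a permissive first filter can admit equally large sets that fare very differently under a demanding second one.

Here SILVA alignment admits the reads and OTU picking decides which are usable. The implied 3,600 per burial is likely to be about double what you get, which would undermine any analysis designed around it.

Whole human genome capture can lower the assigned fraction in calculus by about half, even where the 16S proportion is maintained and the library is still over 99% nonhuman. The effect is unexplained and the evidence comes from one capture protocol, so amend the draft as follows.

1. Enter a provisional yield of 9,000 × 0.4 × 0.5, or 1,800 assigned reads.
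2. Sequence several libraries before and after capture, recording 16S proportion and assignment rate separately, and replace 0.5 with your own ratio.
3. If you need 3,600, check duplication and then budget twice the depth.
4. Rarefy on assigned counts. Expect similar phylum proportions in the pairs, but validate finer ranks separately before pooling captured and shotgun data.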